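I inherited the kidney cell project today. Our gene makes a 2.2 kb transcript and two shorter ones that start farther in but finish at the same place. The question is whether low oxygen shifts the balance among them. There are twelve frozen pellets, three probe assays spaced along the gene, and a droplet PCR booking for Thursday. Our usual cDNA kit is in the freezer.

Priming matters most, so I need one gene-specific primer just beyond the last amplicon. The kit's hexamers would scatter one long transcript across several droplets. Bulk copying with SuperScript IV from a single primer should keep regions connected for almost 3 kb.

I'll extract gently, aim for an integrity number above 9, and copy 500 ng of DNase-treated RNA. Then I'll partition at under 20% positive droplets and assign forms by their probe combinations. Long copies per droplet are roughly −ln(1 − f), with f the fraction of all droplets showing all three signals.

Would one-step be simpler? With Poisson-corrected linkage, I'd favor it for two regions on purified synthetic RNA, where it can approach electrophoresis at 9 kb while hexamer or oligo(dT) two-step can fall well short. That doesn't establish it for my overlapping forms.

Either route can invent fragments, and labs get inconsistent results without knowing why. I'll first check a synthetic transcript against electrophoresis, then knock down the longer forms and see whether the shortest holds steady.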